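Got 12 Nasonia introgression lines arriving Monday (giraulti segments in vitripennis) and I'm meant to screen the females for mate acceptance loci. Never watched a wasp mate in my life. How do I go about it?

Pair single virgin females with giraulti males and score acceptance. Vitripennis females usually reject them, so you're looking for lines that accept more often. Before Monday, make sure you have both parental strains and fly pupae as hosts.

- Rear one generation together at 25°C in constant light, which takes about two weeks. Open hosts around day 10 and isolate pupae to guarantee virgins. Females show an ovipositor on the underside.
- Practise on same-species pairs first. The male mounts and nods over her head. She accepts by lowering her antennae and opening her abdomen, and he backs up to copulate.
- Test two-day-old females in small glass tubes under a dissecting scope for ten minutes, each with a fresh male and no anaesthetic. Record mounting, acceptance and latency, counting rejection only if he courted.
- Aim for 30 courted females per line, scored blind across several days alongside both parents. Test another 10 to 15 with vitripennis males to spot general reluctance.

Compare each line with vitripennis and retest hits in the next generation. If the parents barely differ, try acceptance at the first courtship as a stricter measure. Don't use daughters as your readout, because Wolbachia incompatibility can eliminate them after a normal mating unless the strains are cured.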